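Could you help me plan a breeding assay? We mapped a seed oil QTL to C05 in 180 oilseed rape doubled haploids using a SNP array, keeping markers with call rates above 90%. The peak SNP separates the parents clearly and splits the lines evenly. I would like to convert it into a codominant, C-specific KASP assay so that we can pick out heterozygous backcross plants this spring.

First establish that both parents have this C05 segment. A probe can apparently read the A homoeologue where C is missing and still segregate 1:1. Your C-specific assay would then score heterozygotes as homozygotes.

Restore the discarded markers in physical order, and look for neighbours failing together in one parent and the same half of the lines. Then Sanger sequence both parents using primers that bind both subgenomes and flank distinguishing bases. Double peaks indicate both copies, while A-only peaks suggest loss. Convert the SNP only if both parents carry C.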